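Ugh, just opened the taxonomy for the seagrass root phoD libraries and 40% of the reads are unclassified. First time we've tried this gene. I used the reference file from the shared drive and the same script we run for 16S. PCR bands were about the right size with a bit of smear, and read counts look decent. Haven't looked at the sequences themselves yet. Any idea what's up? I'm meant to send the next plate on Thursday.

My best bet is a reference that doesn't cover your sequences, followed closely by off-target amplification, given the smear. Both are common with phoD, and you can tell them apart in about an hour.

First, open the reference to confirm it is phoD and has full taxonomy, and see whether "unclassified" means at domain level or just genus. Missing genus names for 40% of reads would be unremarkable in seagrass roots. Then run the 20 to 50 most abundant unclassified sequences through NCBI blastx against nr, with a few classified ones for comparison, and look at their lengths.

- If they hit PhoD or alkaline phosphatase D over most of their length, the libraries are fine and the reference is probably thin on marine lineages. Use a broader set, or search translated reads against PhoD proteins with DIAMOND, and settle for family or order. Unnamed phoD variants can stay in your diversity analyses. If reads still stop at Bacteria despite close references from several phyla, gene transfer may be splitting the classifier's votes. You could then define clades on a PhoD protein tree and prefix every reference rank with its clade (CladeA_Bacteria;CladeA_Proteobacteria; and so on), so votes can at least agree on a clade. The gain for phoD is uncertain, so test it on held-out references.
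- If they hit unrelated genes or nothing, especially at odd lengths, you have nonspecific products from the degenerate primers. Use blastn to check for seagrass DNA. Filter these out by length and PhoD match, and for the next plate try an annealing gradient, fewer cycles and gel purification of the pooled band.
- If they are phoD but truncated or still carry primers, suspect the 16S script. Check its primer sequences, length limits and read orientation, and remove any SILVA alignment step. Rerunning will fix this without new sequencing.

Send the plate on Thursday if the problem is the reference or script. Even with off-target reads, I'd send it if the remaining depth is adequate, roughly 5,000 to 10,000 phoD reads per sample with rarefaction curves flattening. Hold it if many samples fall short. If you do change the PCR, repeat a few samples from the first plate, since new conditions can shift the community profile and look like biology.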